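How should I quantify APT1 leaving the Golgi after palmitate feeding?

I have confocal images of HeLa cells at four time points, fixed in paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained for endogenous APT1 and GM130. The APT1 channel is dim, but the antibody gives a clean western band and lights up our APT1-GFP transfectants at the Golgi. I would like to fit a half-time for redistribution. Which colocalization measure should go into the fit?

Most people would start by measuring intensity inside a GM130 mask, but you could end up fitting background. Triton staining can detect overexpressed APT1 while missing the endogenous protein, probably because its epitope is masked. The Golgi may also be the wrong compartment. That pattern appears to come from the fluorescent tag, whereas native APT1 is mainly mitochondrial.

Stain fresh coverslips using denaturing antigen retrieval first. After fixing and quenching, replace Triton with 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0. Heat them, submerged, at 95°C for 5 minutes. Cool, wash at least three times in PBS, block overnight in 0.5% BSA, and stain. Add TOM20 to mark mitochondria, and confirm that it and GM130 survive.

Results vary between labs, so run APT1-depleted cells through both treatments and keep the one whose signal disappears on depletion. Then see whether palmitate moves that signal before fitting a half-time. Be careful about scoring release into the cytosol, since retrieval could extract soluble protein.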